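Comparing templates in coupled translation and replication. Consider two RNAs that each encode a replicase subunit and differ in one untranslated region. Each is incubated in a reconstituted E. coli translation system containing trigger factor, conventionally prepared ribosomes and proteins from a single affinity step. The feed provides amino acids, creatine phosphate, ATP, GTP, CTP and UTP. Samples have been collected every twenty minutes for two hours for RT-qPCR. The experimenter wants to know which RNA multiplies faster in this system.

Proteins purified from E. coli can carry enough host nucleoside diphosphate kinase (NDK) to convert CDP into CTP at a useful rate. This matters when replication is meant to depend on CTP made by newly translated NDK. In that design, one omits trigger factor, a dispensable chaperone whose NDK activity can survive stringent repurification. One also gives the remaining tagged proteins two stringent affinity passes and washes the ribosomes with salt and detergent.

Here the feed already contains CTP. Both templates are meant to draw on that supply, so a trace of NDK masks no dependence on a gene. Extra cleaning would take time and could reduce replicase synthesis. Keep the existing mixture, including its trigger factor, and make the usual comparison.

1. Confirm that both RNAs were intact and started at the same concentration in the same batch of mixture. Use at least three independent reactions for each.

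2. Prepare a dilution series of each RNA and carry it through reverse transcription and qPCR. Check that the samples fall within the linear range of these standards.

3. Examine controls without template and without reverse transcriptase, which reveal stray nucleic acid and leftover DNA.

4. Convert each measurement to an RNA concentration, and plot its natural logarithm against time.

5. Identify the straight portion of each plot, excluding the lag while replicase accumulates and any final plateau. Fit its slope, k, for each reaction. The doubling time is ln(2)/k. If too few points lie in this interval, repeat with closer sampling.

6. Compare the mean slopes and report their difference with a confidence interval.

7. Run the final products on a denaturing gel to check that the increase represents full-length RNA, since short derivatives can replicate quickly.

A reproducibly steeper slope identifies the faster template under these conditions. The advantage may come from better translation, better copying or both.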